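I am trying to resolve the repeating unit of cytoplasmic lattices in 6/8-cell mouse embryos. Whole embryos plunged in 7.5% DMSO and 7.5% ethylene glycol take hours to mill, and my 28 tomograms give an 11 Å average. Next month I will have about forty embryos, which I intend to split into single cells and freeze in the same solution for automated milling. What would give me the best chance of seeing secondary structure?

Split them, but cut both cryoprotectants to 2.33%. Your solution is suited to an 80 µm embryo and is about three times stronger than a 35 µm blastomere needs. You would see excellent ice while losing contrast that helps align the lattice. These cells vitrify reliably at 2.33% of each, but not at 1.75% or without additive.

Have everything ready so that you can freeze within ten minutes of starting to dissociate.

1. Expose the embryos to acidic Tyrode's for roughly 10 seconds to remove the zona, and pass them through five KSOM drops.
2. Give them at most 2 minutes at 37°C in PBS containing 0.5% trypsin and 1 mM EDTA.
3. Move them briskly through five drops of PBS with 4% BSA and 0.5 mM EDTA, and break them up there with a 50 µm pipette.
4. Hold the cells for 3 minutes in KSOM with 1.75% of each cryoprotectant, then for 3 minutes with 2.33%.
5. Deposit them in 2–3 µL of that last solution on glow-discharged 200-mesh gold R2/2 grids, leaving wide gaps because close neighbours freeze poorly.
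6. At 25°C and 95% humidity, blot for about 6 seconds and plunge into ethane.

Spend a few cells testing doses above and below 2.33% on your freezer, and commit to the lowest that works consistently. Reaggregate some others to confirm blastocyst formation, and check the new average against your existing map.

To see whether forty embryos will suffice, plot inverse squared resolution against the natural log of particle count. The slope is 2/B, with smaller B indicating better data. Extrapolate to about 7 Å and divide the required particles by your yield per embryo. The benefit of dose alone is unknown, so assess contrast at matched thickness and defocus.

Do not assume this concentration works for oocytes, zygotes or larger blastomeres. If you later need cell contacts, keep the embryos whole and follow step 4 with 6 minutes at 3.5% and 3 minutes at 7.5% of each.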